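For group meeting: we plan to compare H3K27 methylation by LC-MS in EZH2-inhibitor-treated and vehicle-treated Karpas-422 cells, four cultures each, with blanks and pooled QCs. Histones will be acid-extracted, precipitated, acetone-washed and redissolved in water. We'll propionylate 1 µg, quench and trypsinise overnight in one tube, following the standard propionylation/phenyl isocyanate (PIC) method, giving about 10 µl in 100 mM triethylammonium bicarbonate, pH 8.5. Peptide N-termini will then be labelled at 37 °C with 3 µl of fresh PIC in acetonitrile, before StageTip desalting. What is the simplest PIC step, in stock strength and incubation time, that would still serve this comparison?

It helps to start with what the PIC has to react with. One microgram of histones is about 75 pmol, and cleavage at arginines gives us roughly a nanomole of new N-termini. The usual 1% by volume stock is about 90 mM, so 3 µl delivers around 275 nmol. Against peptide alone, that looks generous enough to dilute tenfold or more.

However, nothing leaves this tube after propionylation. The standard quench adds about 80 nmol of hydroxylamine, and much of it may remain, because the anhydride also hydrolyses. Hydroxylamine reacts readily with isocyanates. A 0.1% stock would supply only 28 nmol, so leftover quencher could consume most of it, risking partial labelling that varies between tubes. At 1%, we have over three times the entire quench. Going stronger would mainly make more poorly soluble diphenylurea to load onto the StageTips.

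The buffer is less troubling. We have about a micromole of triethylammonium bicarbonate, but a tertiary amine cannot form a stable urea, and pH 8.5 leaves a good share of the N-termini unprotonated. Water does compete, which is why starting concentration matters and a longer incubation cannot rescue a weak stock. At about 20 mM PIC, most labelling probably happens early. Still, trimming the customary hour saves no handling, and showing that a shorter time is equivalent would take longer than waiting.

Nor should the inhibitor change reagent demand. It shifts K27 from methylated towards unmodified forms, but those side chains are already propionylated or blocked by methyl groups, and every form of the 27–40 peptide presents one N-terminal amine. Any small differences in reactivity should be minor beside the severalfold loss of trimethylation we expect from effective EZH2 inhibition in these cells.

We will use a single 3 µl addition of fresh 1% PIC in acetonitrile for 60 minutes at 37 °C, then acidify and desalt. That is very likely to serve this comparison without any optimisation.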